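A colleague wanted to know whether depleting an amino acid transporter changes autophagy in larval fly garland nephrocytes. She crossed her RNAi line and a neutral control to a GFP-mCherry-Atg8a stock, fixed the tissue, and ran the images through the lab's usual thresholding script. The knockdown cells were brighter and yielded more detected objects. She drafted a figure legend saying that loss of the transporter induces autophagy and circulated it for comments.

Garland nephrocytes tend to lose reporter fluorescence as autophagy rises, probably because they degrade the protein very quickly. When autophagy is blocked, the reporter accumulates. The legend may therefore have the conclusion backwards. A brighter cell pushes more pixels over a threshold, producing extra objects that need not be autophagosomes. Switching to the red channel would not help, because mCherry is irregular in these cells.

She should reanalyse whole-cell GFP, provided the images are unsaturated and the groups share settings, driver, temperature and UAS dosage. That means outlining cells in the same plane, subtracting background from their mean intensity, and averaging by a fixed rule, such as the three brightest representative cells per larva. Each larva's value is divided by the control average and treated as one replicate. Values above one would point to less autophagy.

This interpretation has limited support, and not every lab sees the same behaviour. Before rewriting the legend, she should confirm that Atg5 RNAi gives brighter cells and Tor RNAi gives fainter ones in her hands. A plain GFP control would help exclude increased reporter production.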